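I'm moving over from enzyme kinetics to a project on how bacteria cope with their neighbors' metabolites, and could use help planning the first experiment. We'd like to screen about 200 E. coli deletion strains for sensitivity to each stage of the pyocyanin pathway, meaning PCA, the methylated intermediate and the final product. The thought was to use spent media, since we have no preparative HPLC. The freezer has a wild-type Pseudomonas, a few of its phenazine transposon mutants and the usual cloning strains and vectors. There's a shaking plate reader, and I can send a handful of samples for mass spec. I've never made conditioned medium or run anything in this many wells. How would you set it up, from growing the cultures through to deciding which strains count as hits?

I'd use Pseudomonas spent media for PCA and pyocyanin, but make the intermediate, 5MPCA, in E. coli, because overnight phzS mutant supernatant can contain almost none. Check your freezer for phzM (accumulates PCA) and a phenazine-null strain, which needs both core operons disabled. Wild type supplies pyocyanin. Both stable compounds can also be bought, and spiking them into null medium gives the cleanest comparison, since Pseudomonas secretes plenty of other inhibitors.

Grow 50 mL LB cultures in 250 mL flasks at 37 °C with good shaking for 16 to 24 hours, following your lab's BSL-2 rules. Spin, filter at 0.22 µm, match the pH and freeze single-use aliquots in the dark. Send one of each, including the null, for mass spec.

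For 5MPCA, constitutively express phzA-G, phzM and phzS frameshifted at nucleotide 998 from a low- to medium-copy plasmid in K-12. Keep that allele, since partial PhzS may be needed. Grow overnight in LB at 30 °C, under selection your deletion strains tolerate, with an empty-vector null alongside. Add 5 mM dithiothreitol to both filtrates just before use to boost activity, and test it alone. Results vary between labs, so check this filtrate and your phzS mutant's for m/z 239.0815 before committing. Red color largely reflects conversion products, so it doesn't prove you have any, and hits reflect the whole mixture. If activity is weak, use phenazine methosulfate as a purchasable analog, then check hits beside live producer colonies on agar. Feeding PCA to E. coli expressing phzM is another route, but needs more development.

First, titrate each medium from 0 to 50% against the parent strain, going toward undiluted for 5MPCA and keeping fresh nutrients constant with concentrated LB. Choose a dose that cuts growth by about 20 to 30%, and include tolC and soxS mutants as likely sensitive controls. Then dilute overnight cultures to an OD600 near 0.01 in 150 µL, reading every 15 minutes for 16 hours with good shaking. Fill edge wells with medium and put six parent wells and cell-free blanks on every plate. That's about four plates per condition, so stagger runs and do three independent replicates.

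Score each strain's area under the curve relative to its growth in the matching null medium, then normalize to the parent on that plate. Call hits beyond three robust standard deviations in at least two replicates, and confirm them with dose responses and complementation.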